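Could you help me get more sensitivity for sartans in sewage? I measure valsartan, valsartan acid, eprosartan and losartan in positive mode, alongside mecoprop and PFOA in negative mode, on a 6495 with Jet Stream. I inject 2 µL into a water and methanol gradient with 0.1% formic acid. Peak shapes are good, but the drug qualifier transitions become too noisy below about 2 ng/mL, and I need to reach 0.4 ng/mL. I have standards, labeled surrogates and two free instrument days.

Most people would first adjust gas temperatures and voltages, or concentrate the extracts further. Tuning an already reasonable source is unlikely to deliver fivefold, and concentrating sewage also concentrates its interferences. Spend your first day replacing formic acid with 1 mM ammonium fluoride. Even as [M+H]+, most sartans can give around ten times the response on your source, well beyond the two- or threefold you might expect from an additive.

1. Make a 5 ng/mL mixture and check that your response is linear to more than ten times its present area. A saturated peak would understate the benefit.
2. Open up the acquisition windows, because the new pH will move the peaks. Collect replicate 2 µL injections with your current eluent.
3. Flush the acid out thoroughly, equilibrate with 1 mM ammonium fluoride, and repeat, looking at both polarities. Fluoride is toxic and forms hydrofluoric acid when acidified, so keep its waste separate.
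4. Work out gain = mean fluoride area / mean formic acid area for each analyte. Tenfold is a provisional expectation with little independent confirmation, and not every sartan will necessarily reach it.
5. Adopt fluoride if the sartans benefit strongly. Mecoprop and PFOA should differ by well under twofold and can stay in the run in negative mode.
6. Dilute through and below 0.4 ng/mL to find where each weaker transition falls to a signal-to-noise ratio of 10. Recheck the top of the calibration range too.
7. On the second day, load sewage at neutral pH onto a mixed-mode weak anion exchanger. Wash away neutrals and bases with methanol, then elute with ammoniated methanol.
8. Compute the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area, with 80–120% as the goal. Continue using your surrogates, especially for valsartan acid, which can remain suppressed in raw sewage after cleanup.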